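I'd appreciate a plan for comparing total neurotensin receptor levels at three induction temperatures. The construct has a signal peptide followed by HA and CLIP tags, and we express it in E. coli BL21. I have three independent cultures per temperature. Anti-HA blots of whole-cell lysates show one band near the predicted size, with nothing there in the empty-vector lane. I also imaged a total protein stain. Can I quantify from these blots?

Yes, ordinary anti-HA densitometry suits this experiment. This tag layout needs extra care in eukaryotic cells, where receptor matures through the secretory pathway and anti-HA can miss the mature, N-glycosylated form. Your host is BL21, which has no endoplasmic reticulum or Golgi and does not N-glycosylate proteins, so that form is never made.

1. Run a twofold dilution series of your strongest lysate to confirm that your loads and exposures fall within the linear range.
2. Make sure that each blot contains all three temperatures, or a common reference lysate that lets you compare between blots.
3. Measure the full-length HA band, subtract local background, and divide by the total protein signal for that lane.
4. Express each value relative to one reference temperature, and plot the three independent cultures with their mean.

The result is relative total receptor, including any that is misfolded or in inclusion bodies. If you later need to choose a temperature for functional yield, measure ligand binding as well.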